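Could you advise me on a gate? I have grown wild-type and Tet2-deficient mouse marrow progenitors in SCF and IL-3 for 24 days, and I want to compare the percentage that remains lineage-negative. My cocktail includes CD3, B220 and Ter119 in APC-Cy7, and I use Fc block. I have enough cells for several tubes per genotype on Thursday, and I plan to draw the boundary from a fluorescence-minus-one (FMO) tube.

Set the boundary with isotype controls, and add heparin alongside your Fc block. By day 24, mast cells probably dominate. They bind antibodies nonspecifically, forming a broad, dim population that an FMO gate would miscall as lineage-positive. For each genotype, stain the complete panel with every lineage antibody replaced by a control matched for isotype, fluorochrome and concentration. Treat all tubes with the same heparin dose, and gate above the isotype tube's dim population. The supporting evidence is qualitative, so check that true positives in identically treated fresh marrow still clear that boundary.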